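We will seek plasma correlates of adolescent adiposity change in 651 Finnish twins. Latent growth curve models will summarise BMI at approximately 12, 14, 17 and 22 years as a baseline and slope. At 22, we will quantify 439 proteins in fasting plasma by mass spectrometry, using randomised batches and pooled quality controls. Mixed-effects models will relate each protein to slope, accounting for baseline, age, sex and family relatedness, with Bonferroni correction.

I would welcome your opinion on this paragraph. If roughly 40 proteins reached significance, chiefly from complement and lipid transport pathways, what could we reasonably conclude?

Height squared is an imperfect correction for size during puberty, when weight scales more steeply with height and BMI also rises with lean mass. Some of the variation in slope will therefore reflect maturation and muscle gain.

For this to account for the findings, those influences would have to dominate the differences in slope and also drive the protein associations. That is unlikely. The scaling problem is greatest at 12 and 14, the trajectory extends to adult height, and the models account for baseline, age and sex. Large differences in BMI gain over this decade substantially reflect fat gain. Complement and lipid transport proteins also fit the known inflammatory and lipoprotein changes of adiposity. Another index might move a few borderline proteins across the threshold, but it should leave the overall pattern intact. BMI is a reasonable choice.

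With randomised batches, allowance for relatedness and a Bonferroni threshold of about 0.00011, you could reasonably conclude that faster BMI gain from 12 to 22 is associated with differences in these proteins in young adulthood, concentrated in complement and lipid transport. Report the direction and size of each association. Because faster gain from a given baseline also means a higher BMI at sampling, the claim covers gain and the size it leads to together, and it does not establish causation. Your word "correlates" is appropriate, and I would only change "adiposity change" to "BMI change" to name what was measured.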